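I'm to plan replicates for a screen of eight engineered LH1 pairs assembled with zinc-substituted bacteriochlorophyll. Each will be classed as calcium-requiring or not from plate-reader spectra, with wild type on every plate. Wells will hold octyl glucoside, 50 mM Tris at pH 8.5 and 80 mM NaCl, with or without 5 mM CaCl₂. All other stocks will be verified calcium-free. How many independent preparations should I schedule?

Stray calcium is the obvious worry, but the verified stocks deal with that.

What strikes me more is that every well gets the same large dose of something I'm not studying. When a component outnumbers the reactants so heavily, its side effects can set the result, and replicates will agree on the wrong answer. I remember that salty loading buffer can make boronate columns, meant to catch sugar-modified protein, hold unmodified protein as well, possibly by damping charge repulsion.

My salt brings the ionic strength to about 0.095 M. With ordinary bacteriochlorophyll, a precarious engineered pair can lose every sign of calcium-free assembly by 0.06 M. That observation is thinly supported and unexplained, so with the zinc pigment I can only suspect it. Still, I could label my weakest pairs calcium-requiring when calcium only helps them. Wild type normally tolerates salt, so I can't count on it to alert me.

I'll base the classification on wells near 0.02 M, using the Tris without NaCl. Phosphate, at 0.12 M, would move me the wrong way. I'll start with three independent preparations per pair, each split into no addition, 5 mM CaCl₂, 15 mM NaCl to match the calcium wells' ionic strength, and the original 80 mM NaCl. If salt is hiding assembly, those last wells should fall well below the first.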